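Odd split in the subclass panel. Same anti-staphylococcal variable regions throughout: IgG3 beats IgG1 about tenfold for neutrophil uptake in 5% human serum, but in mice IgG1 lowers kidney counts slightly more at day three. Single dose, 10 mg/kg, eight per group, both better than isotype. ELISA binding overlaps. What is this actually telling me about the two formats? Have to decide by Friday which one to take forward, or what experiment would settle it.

Both formats work, and the mouse result doesn't establish that IgG1 is better. A slight difference with eight per group may be noise, and 10 mg/kg may saturate the effect. IgG3 also generally clears faster, while mouse Fc receptors and complement may not reproduce its human advantage. That advantage plausibly reflects stronger complement activation and, for S. aureus, most IgG3 allotypes escaping protein A.

Before Friday, measure human IgG in any saved mouse sera and compare killing in fresh human blood from three donors. Also repeat the uptake titration in 2.5% fresh serum from your mouse strain, with a heat-inactivated control. Human IgG1 can do better with mouse complement, though yours may not, and a narrower gap would help explain the mice. The deciding animal experiment is 1, 3 and 10 mg/kg with serum levels, comparing kidney counts at matched exposure.

Without new data, I'd take IgG1 for its half-life and easier manufacture. If IgG3 clearly wins in whole blood, choose its longer-lived H435 variant instead, retesting because that change restores protein A binding.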